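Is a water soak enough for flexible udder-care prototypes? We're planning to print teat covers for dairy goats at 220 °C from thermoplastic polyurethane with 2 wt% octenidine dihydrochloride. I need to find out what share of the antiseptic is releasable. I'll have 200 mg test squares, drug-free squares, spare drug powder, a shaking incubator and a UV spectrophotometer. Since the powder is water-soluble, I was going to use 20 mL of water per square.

Compare liquids before committing. In a different material, 9:1 polylactic acid:polyethylene oxide printed at 210–220 °C, octenidine barely comes out in water but comes out almost completely within three days in 2 wt% Tween 20, a surfactant. Whether polyurethane shares that gap isn't established. If it does, water would make you reject covers that hold plenty of releasable drug.

1. Mix 20 g Tween 20 with 980 g water. Also choose a liquid representing use, such as artificial sweat for skin contact.

2. Weigh matched squares and put each in 20 mL of water, Tween solution or the use liquid. Treat drug-free squares the same way. Shake at 37 °C for 72 hours.

3. Read at 280 nm with standards in each liquid, subtracting the corresponding drug-free blank.

4. Calculate the fraction released as concentration × volume / drug load. Your nominal load is 4 mg. Add back the drug removed in any earlier samples.

5. If water and Tween both release well, stay with water. If only Tween does, adopt it for releasable drug. If neither does, extract the spent squares to learn whether the drug is still inside or has been lost.

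That picks a liquid without explaining any difference. Before claiming that you had enough liquid for solubility not to limit release, heat some powder to mimic your processing and measure its solubility in each liquid at 37 °C. Five minutes at 220 °C leaves this drug only sparingly water-soluble, so the supplier's figure won't do. You need volume ≥ 3 × load / solubility, which means at least 0.6 mg/mL for your setup. If you fall short, try more liquid first. If you meet it and release stays low, investigate the polymer.

Report releasable drug in the liquid that step 5 selects, with the skin-contact result beside it.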